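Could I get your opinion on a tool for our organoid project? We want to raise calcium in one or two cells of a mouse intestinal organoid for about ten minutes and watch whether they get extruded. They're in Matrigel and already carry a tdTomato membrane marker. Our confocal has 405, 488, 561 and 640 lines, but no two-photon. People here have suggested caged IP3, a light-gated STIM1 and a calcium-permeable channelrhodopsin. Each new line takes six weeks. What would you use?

I'd use light-gated STIM1, specifically OptoSTIM1 or its more sensitive version, monSTIM1. Brief 488 pulses give calcium entry lasting minutes, and you can watch tdTomato at 561 without activating it. The catch is that single-photon light also activates cells above and below your target, so sparse expression matters.

1. Make one line, ideally doxycycline-inducible, with a far-red nuclear marker so you can find cells at 640. Mix it with the parental line as dissociated cells to get mosaics with roughly 5 to 10% expressing.
2. While it grows, check in transiently transfected organoid cells that light raises calcium, since the tool relies on endogenous Orai. A far-red calcium dye avoids both tdTomato and blue excitation. Include dim cells, as higher expression may weaken the response in some cell types. If bright cells do worse, use less doxycycline for the line or co-express Orai1.
3. Choose isolated cells near the coverslip. Start with one or two seconds of low-power 488 in a small region every minute or two, then titrate. Calcium takes several minutes to fall, so stop the pulses early.
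4. Follow for a few hours, comparing with illuminated non-expressing cells and unlit expressing cells in similar positions, because villus-like regions extrude spontaneously. Handle plates under red light.

Caged IP3 is the better choice for a pilot this week, since it needs no new line and can be uncaged at 405. However, loading through Matrigel is uneven, responses are brief and can spread through gap junctions, and repeated 405 exposure could itself provoke extrusion.

A calcium-permeable channelrhodopsin such as CapChR2 is my fallback if Orai entry is weak or you need a sharp off-switch, though it needs more sustained light and also depolarises the cell. At six weeks per line, I'd build it in parallel if you have the hands.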